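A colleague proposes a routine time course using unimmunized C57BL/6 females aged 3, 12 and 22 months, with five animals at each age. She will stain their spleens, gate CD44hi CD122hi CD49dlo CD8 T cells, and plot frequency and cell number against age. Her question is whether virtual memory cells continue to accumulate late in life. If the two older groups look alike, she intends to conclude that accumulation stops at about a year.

The weak point is the reading of a flat line. Her gate combines Ly49− cells, whose frequency goes on rising, with Ly49+ cells, which decline after a midlife peak. Similar totals at 12 and 22 months could therefore hide continued growth in the Ly49− fraction.

She should give the Ly49 antibody 14B11 a dedicated channel and determine what share of the gate it stains in each animal. Subtracting that share from one and multiplying by the gate frequency yields the Ly49− frequency. She should do the same for cells per spleen. One average correction won't do, because old mice differ greatly from each other, which is also a reason to enlarge the 22-month group.

As laboratories have reached different results, she should first try this on a few mice per age, with more in the oldest group, and draw the time course both with and without the Ly49+ cells. If the curves tell the same story, she can proceed with her original gate. If they diverge materially, she should split it throughout and publish curves for both fractions and their sum.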